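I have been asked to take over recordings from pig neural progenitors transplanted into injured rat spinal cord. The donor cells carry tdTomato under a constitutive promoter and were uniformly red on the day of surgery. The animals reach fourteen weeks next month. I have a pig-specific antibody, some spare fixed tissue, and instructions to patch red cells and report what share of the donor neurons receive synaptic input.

Being red at surgery doesn't guarantee being red now. Human grafts can silence reporters as they differentiate, even from a safe harbor locus. If these pig cells do so as they mature, I would be patching the least developed ones and underestimating input. The human evidence is sparse and may not carry over, so I need my own count.

I'll stain for the pig marker with NeuN or DCX and outline cells without looking at red. Then I'll score native tdTomato against what I can see in live slices. Amplifying it with an antibody would count cells I could never target. Poorer visibility among NeuN cells than among DCX cells would warn me of bias.

For each rat, the share with input is fv + (1 − f)u, where f is the visible fraction of donor neurons, and v and u are the shares with input among visible and dark neurons. Supposing f were 0.6 and v were 0.3, the answer could be anywhere from 18% to 58%.

To measure u, I'll also patch dark cells, fill them with a green dye, and verify afterward that they are pig neurons.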